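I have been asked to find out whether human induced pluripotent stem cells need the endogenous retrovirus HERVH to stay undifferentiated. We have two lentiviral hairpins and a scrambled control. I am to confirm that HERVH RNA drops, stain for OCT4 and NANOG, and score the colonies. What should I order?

I need more primers. In THP1 cells, a hairpin pool against another family, HML-2, also lowers families that a sequence search says it should spare. Whether HERVH hairpins do likewise in stem cells is an open question, and measuring only HERVH cannot answer it.

I'll run RT-qPCR for about five other expressed families, some distant, against the scrambled control in three biological replicates. If any fall, I won't pin lost pluripotency on HERVH alone. Today I'll order primers for those five, choosing pairs that cannot amplify HERVH.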